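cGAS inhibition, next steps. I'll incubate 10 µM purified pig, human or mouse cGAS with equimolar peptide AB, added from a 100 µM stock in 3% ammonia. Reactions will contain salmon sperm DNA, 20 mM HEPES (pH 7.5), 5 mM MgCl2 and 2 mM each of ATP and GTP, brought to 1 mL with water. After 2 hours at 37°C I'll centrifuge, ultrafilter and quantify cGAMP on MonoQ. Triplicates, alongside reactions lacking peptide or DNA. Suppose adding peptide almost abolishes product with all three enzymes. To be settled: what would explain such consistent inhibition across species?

Let's start with what enters the tube. To get 10 µM peptide from a 100 µM stock, we add 100 µL to each 1 mL reaction. Since 3% ammonia is roughly 1.6 M, we also add about 160 mM base.

Against that we have 20 mM HEPES, only about half of which is protonated at pH 7.5. That gives us roughly 10 mM of capacity to neutralise base, with a few millimolar more from the nucleotides. The buffer runs out. With about 150 mM ammonia, 10 to 15 mM ammonium and a pKa near 9.2, we land at roughly pH 10 or a little higher. Evaporation from a capped tube will not rescue that, and even a stock severalfold weaker would overwhelm the buffer.

At that pH, we expect cGAS to lose most of its activity, as lysines involved in DNA binding begin losing their charge and the protein may destabilise. All three enzymes share that vulnerability. A peptide binding a conserved site could also inhibit all three, but our controls cannot distinguish this, because omitting the peptide also omits the ammonia.

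So the likeliest explanation for the consistent inhibition is alkalinisation by the peptide's solvent, and the result would not establish any effect of AB itself. We should measure the pH of a complete mixture and run 100 µL of 3% ammonia without peptide, which will probably abolish product too. Then we should remove or neutralise the ammonia, confirm that the peptide stays soluble, and repeat at a verified pH of 7.5 against a matched vehicle.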